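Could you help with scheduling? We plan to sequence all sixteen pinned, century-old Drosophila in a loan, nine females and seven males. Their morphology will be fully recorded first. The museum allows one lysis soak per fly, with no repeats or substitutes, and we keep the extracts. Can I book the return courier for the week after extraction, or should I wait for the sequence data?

Most people would worry about the soak spoiling characters still to be examined, but you will have recorded those already.

I also notice that you have bodies of unequal size, preserved by drying. Bigger ones may stay damp and decompose for longer, so your females could give the weaker libraries while the little males do well. Reports are mixed, and anyone budgeting reads should check that with shallow sequencing.

To affect your courier, though, a weak library would have to give you some further use for the specimens. It cannot, since you are extracting every fly and may neither repeat nor replace any. Top-ups will come from material already in your freezer.

Book the return for the week after extraction. Even if every weak genome turns out to be female, keeping the flies would rescue none of them.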